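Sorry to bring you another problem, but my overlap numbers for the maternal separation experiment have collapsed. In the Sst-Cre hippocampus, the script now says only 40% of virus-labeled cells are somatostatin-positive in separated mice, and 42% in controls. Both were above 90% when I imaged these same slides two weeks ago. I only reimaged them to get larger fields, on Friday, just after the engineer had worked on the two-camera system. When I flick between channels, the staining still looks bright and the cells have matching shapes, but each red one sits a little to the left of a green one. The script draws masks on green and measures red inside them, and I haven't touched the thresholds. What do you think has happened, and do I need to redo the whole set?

The two cameras were most likely left misaligned after servicing, so your green masks now partly miss the red cells. You probably don't need to redo the set.

1. Image multicolor beads with Friday's settings, before anyone readjusts the system. The same leftward offset confirms it.

2. Calculate a correction from the beads, using translation if the shift is uniform or an affine transform if it varies across the field.

3. Apply that correction to copies of every red image in both groups, then rerun with unchanged thresholds. Cells you also imaged two weeks ago should return to above 90% overlap.

Tell the facility, since other users will be affected. If registration fails, reimage the same slides sequentially on one camera.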